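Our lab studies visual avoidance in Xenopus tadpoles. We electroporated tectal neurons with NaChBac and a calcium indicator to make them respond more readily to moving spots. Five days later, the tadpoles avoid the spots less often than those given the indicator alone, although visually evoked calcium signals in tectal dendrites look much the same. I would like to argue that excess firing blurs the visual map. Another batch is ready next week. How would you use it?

Use it to learn whether there is any excess firing. Given several days, dendritic and axonal calcium responses can recover even when an introduced channel has all but eliminated action potentials. NaChBac has that effect in Drosophila Kenyon cells, despite exciting some other neurons. Whether tectal cells behave similarly is something your recordings must decide.

1. Match the behavioural experiment. Electroporate both groups as before and wait the same five days, because another time point may give another answer.
2. Obtain whole-cell recordings from labelled somata in intact tadpoles, aiming for ten or so in each group.
3. Set the membrane near −60 mV and inject current for one second at a time, going from −40 to +100 pA by 10 pA. Tailor the range to give dependable firing in controls.
4. Count spikes at every current, as your argument rests on this. Confirm by eye that each is fast and narrow. Depolarisations lasting more than 100 ms belong in a separate plateau score. Also compare maximum firing rate and input resistance, which helps reveal leaky recordings.
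5. Check for NaChBac current by clamping at −100 mV and stepping to voltages as high as +30 mV. Run a 50 ms moving median over each trace, subtract the current during its last 100 ms, and find the inward peak during its first 100 ms. Repeat the analysis without unusually low-resistance recordings, where the current can be hidden.
6. Should patching fail, image the cell bodies while presenting the spots. Average every soma's ΔF/F, since dropping non-responders would discard the very cells that were silenced.

Your explanation remains plausible if NaChBac cells give more spikes for a given current. If they give fewer, the poor avoidance accompanies suppressed firing. Testing your idea would then take a different means of excitation, checked by these same steps.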